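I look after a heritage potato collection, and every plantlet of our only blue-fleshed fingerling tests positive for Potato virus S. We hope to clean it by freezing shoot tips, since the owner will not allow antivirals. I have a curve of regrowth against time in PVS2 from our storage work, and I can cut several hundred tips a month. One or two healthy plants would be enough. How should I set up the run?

Most people would first use the exposure that gives the best regrowth, then shorten it so that ice kills more infected tissue. Neither is likely to remove virus S. Good protection probably saves infected cells beside the meristem, and short exposure costs shoots without cleaning them. Moderate overexposure also falls short. You need to lengthen the exposure until only about 3–5% of frozen tips regrow.

1. Cut 1 mm apical tips. Preculture them in 0.3 M sucrose for 24 hours, then in 0.7 M for 16 hours.
2. Pilot 120, 135 and 150 minutes in PVS2 at 22°C, taking each group through freezing and recovery. Time them closely, because regrowth can collapse within 15 minutes.
3. Freeze the tips on foil in liquid nitrogen for an hour. Long exposure does not clear the virus without this step.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then move to recovery medium, with the first week in darkness.
5. Choose the time that leaves a few percent forming organized shoots. Many tips survive without making a shoot, so do not count those.
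6. Size the main run as ln(0.05)/ln(1−y) tips for a 95% chance of at least one clean plant, where y is the regrowth fraction times the clean fraction. Assuming one clean plant per 60 tips gives about 180. Cut more, since that yield is uncertain.
7. Test every regenerant by RT-qPCR at three months, and retest the negatives after three months in the greenhouse.

Stress from the solution may combine with freezing to kill the last infected cells, but this is unproven. The evidence for the whole approach is thin, so treat the times and the regrowth target as starting points, and let your own virus tests decide.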